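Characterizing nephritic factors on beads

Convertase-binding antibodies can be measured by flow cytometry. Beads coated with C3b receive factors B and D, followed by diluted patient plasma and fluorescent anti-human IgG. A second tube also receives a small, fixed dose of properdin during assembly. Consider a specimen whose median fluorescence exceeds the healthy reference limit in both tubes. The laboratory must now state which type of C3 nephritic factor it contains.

Fluorescence, like ELISA absorbance, measures binding, which can survive a low properdin dose even when serum properdin suppresses stabilization. Classification therefore requires hemolytic time courses in patient serum mixed equally with normal serum, with and without a properdin inhibitor. Activity outlasting matched controls in both conditions defines independence. Activity confined to inhibitor-treated serum defines the inhibited type, and the reverse defines dependence.

For corroboration, titrate properdin on the beads, subtract C3b-only fluorescence, normalize to zero properdin, and fit the half-maximal inhibitory concentration. Validated thresholds are lacking, so calibrate against functionally classified specimens.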